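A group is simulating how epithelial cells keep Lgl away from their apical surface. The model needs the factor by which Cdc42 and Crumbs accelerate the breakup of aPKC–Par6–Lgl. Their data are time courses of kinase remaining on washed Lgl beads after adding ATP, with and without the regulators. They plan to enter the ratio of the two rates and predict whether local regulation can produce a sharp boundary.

Suppose a fraction f of releasable complexes holds ADP and dissociates at a slow, regulated rate s. The remainder is empty, binds ATP directly and dissociates at a fast rate q. With an unreleased plateau P, the normalized signal is

F(t) = P + (1 − P)[f exp(−st) + (1 − f)exp(−qt)].

The initial rate is therefore (1 − P)[fs + (1 − f)q]. Washed complexes behave as if f is small, so q dominates both conditions. Their ratio approaches one, and the simulation could wrongly reject local regulation.

Sensitivity to s requires f near one, so collect new curves after loading with 10 µM ADP and 10 mM MgCl2. At 16 °C, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crumbs peptide, then immediately 100 µM ATP. Follow kinase per bait for 15 minutes. The expression reduces to one exponential with initial rate s(1 − P). Divide this by the loaded, ATP-only early slope's magnitude.

Occupancy is inferred, so confirm that loading removes the fast phase. The ratio describes these assay conditions, and the model should explore a range around it.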